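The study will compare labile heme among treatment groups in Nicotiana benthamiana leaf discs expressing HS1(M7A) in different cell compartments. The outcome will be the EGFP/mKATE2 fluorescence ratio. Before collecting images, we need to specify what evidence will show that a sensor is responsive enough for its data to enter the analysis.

The ratio arises because heme bound to the sensor quenches EGFP while leaving mKATE2 unaffected. A valid control must therefore alter the heme that the sensor encounters. External hemin without surfactant yields no measurable change in this system, cytosol included, so failure to respond to it will not justify exclusion.

Responsiveness will be assessed through endogenous synthesis. Discs will receive 1 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for 24 hours in darkness, or 250 µM gabaculine in PBS for 24 hours. Relative to buffer, ALA decreases the ratio and gabaculine increases it in the cytosol, plastids and mitochondria. Nuclei respond too weakly to serve for validation.

Because reports on hemin conflict between laboratories, age-matched cytosolic discs will receive 0.5 mM hemin in parallel with ALA, then be rinsed and imaged clear of their margins. Hemin will count as a control only if ratios are reproducibly below those after vehicle and after a brief dip, which captures surface absorption. Sensors that respond to ALA and gabaculine will enter the analysis.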